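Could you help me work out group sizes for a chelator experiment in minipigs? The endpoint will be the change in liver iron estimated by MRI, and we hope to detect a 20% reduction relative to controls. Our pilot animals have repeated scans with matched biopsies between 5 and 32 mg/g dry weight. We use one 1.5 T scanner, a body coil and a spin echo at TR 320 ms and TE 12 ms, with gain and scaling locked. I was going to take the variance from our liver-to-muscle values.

Recalibrate on undivided liver signal before you calculate any variance. With locked settings, muscle has little scanner variation to cancel, and at your TR and iron levels its own scatter can make the endpoint noisier. Required group size is proportional to variance, so this could cost you extra animals.

1. Extract S, the average intensity in a liver region about 10 mm square. Choose uniform tissue on a central slice without vessels or artifacts. Keep a matched paraspinal reading from the same slice.

2. Model the pilot data as ln(iron) = a + b × S, with a random animal effect and signal-dependent residual variance. Leave S on its original scale. Iron is then exp(a + b × S), with b below zero.

3. Build the equivalent ratio model and compare residuals over the concentrations you expect before and after treatment. Similar rank correlations do not imply similar precision.

4. Refit with one whole pig omitted at a time, and graph its percentage errors against biopsy. Use the ratio only if it proves more accurate. Support for omitting muscle is slim, so budget from your own errors.

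5. Using the chosen measure, find the standard deviation, s, of the change in predicted ln(iron) among similarly treated pilot animals over a comparable interval. This includes biological and measurement variation. For 80% power at a two-sided 5% level, each group needs approximately n = 15.7 × s²/d², where d = |ln(0.8)| = 0.223. Use a t-based calculation if n is small, try larger values of s to allow for uneven drug response, and add a margin for losses.

6. Book phantom measurements throughout the experiment, since drift could resemble a change in iron. Continue recording muscle too. If the scanner, coil, gain or scaling changes, the raw curve will fail and you will need a validated reference method or relaxometry.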